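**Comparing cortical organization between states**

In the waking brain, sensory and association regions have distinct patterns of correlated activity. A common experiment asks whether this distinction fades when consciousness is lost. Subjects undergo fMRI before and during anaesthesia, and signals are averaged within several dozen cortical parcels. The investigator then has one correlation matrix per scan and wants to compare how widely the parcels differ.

Most analysts would first run diffusion map embedding with its customary settings, normalized angle similarity on the strongest 10% of each row, and compare the principal gradient's range (maximum minus minimum). With few parcels, this can leave a real contraction undetected. Discarded weak connections and flattened similarities may be responsible, although that explanation is untested.

A sounder design varies kernel and density widely, according to a plan fixed beforehand. Designate one primary analysis, for example cosine similarity at 10% density. Accompany it with normalized angle at 10%, 50% and 90%. The normalization parameter alpha has little influence and can remain at 0.5.

Because fragmented affinity graphs inflate range, verify that each is connected, raising density throughout if necessary. Contrast states only under matching settings, and present every standardized effect size. A consistent direction supports contraction, whereas a nonsignificant default result cannot exclude it.

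Support for these choices is narrow. For human data or fine atlases, use the same set of analyses to check sensitivity without presuming that cosine is superior.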